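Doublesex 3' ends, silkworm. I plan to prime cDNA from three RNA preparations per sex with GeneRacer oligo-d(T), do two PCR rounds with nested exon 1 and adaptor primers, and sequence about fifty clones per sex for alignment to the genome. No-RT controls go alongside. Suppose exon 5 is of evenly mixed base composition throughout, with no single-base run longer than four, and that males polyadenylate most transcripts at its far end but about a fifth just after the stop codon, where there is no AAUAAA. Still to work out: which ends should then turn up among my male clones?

Let's draw exon 5 with two cleavage sites, one just after the stop codon and one at the far end. Both kinds of transcript carry a poly(A) tail, so both take the oligo-d(T) adaptor, and both contain exon 1, so our nested primers amplify both. The missing AAUAAA doesn't matter to the primer. Cleavage can use variant signals, and we have stipulated that it happens here.

A short end without the usual signal does make us ask whether oligo-d(T) has annealed inside a longer transcript. For that to make a sizeable class of clones, we would need an A-rich stretch, roughly six or more consecutive adenines or a window made mostly of them. Exon 5 is evenly mixed, with no run longer than four, so it offers nothing that competes with a real tail. We can dismiss internal priming, and the genome alignment should show that the terminal adenines are untemplated.

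Then we have length bias. Reverse transcription, two PCR rounds and cloning all tend to favour the shorter product. A 3% advantage per cycle over fifty cycles gives roughly fourfold enrichment, enough to turn one fifth into one half. But to lose the long form from fifty clones we would need enrichment of around a hundredfold or more. That is unlikely unless the long product is much longer and extension is inadequate, so we allow time for its full length and clone without cutting out a single band.

We should therefore find both ends among the male clones: the far end of exon 5, and a real polyadenylated end just after the stop codon, each perhaps scattered over a few nucleotides. The unbiased expectation is about forty long and ten short, with the short form probably somewhat overrepresented. We can trust the positions more than the proportions.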